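Living things bring their recent past into a test, however uniform the test is. Mouse melanoma cells grown too crowded turn black and make smaller or fewer tumours, although they are alive when injected. They have probably shifted toward a more mature, slower-growing state.

Likewise, a cancer line kept for several days in low serum can almost stop forming colonies in soft agar, even when the agar contains full serum. Nobody knows why. In both cases, earlier treatment decides what live cells can do.

**Exercise**

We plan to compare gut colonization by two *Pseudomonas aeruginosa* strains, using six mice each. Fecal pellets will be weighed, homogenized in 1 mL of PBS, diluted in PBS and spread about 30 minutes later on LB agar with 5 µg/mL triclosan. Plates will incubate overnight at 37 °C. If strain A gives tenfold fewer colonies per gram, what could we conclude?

**Solution**

The cells wait in one environment before having to grow in another. Such a wait can leave organisms alive but less able to meet a challenge. PBS corresponds to the crowding or low serum, and the selective plate to the tumour or agar assay. If strain A is more affected, we could call it a poor colonizer when it is equally abundant.

We therefore could not yet conclude that colonization differs. Half an hour in PBS can stop viable, normally resistant *P. aeruginosa* from forming colonies on LB-triclosan agar, for unknown reasons. Limited evidence suggests that fecal counts can fall as much as twentyfold for one strain and not at all for another. The loss also seems to vary with plating density, so no fixed correction works. Keep the PBS, but plate several tenfold dilutions on Vogel–Bonner minimal agar without triclosan, including uninoculated feces to check that background growth is suppressed.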